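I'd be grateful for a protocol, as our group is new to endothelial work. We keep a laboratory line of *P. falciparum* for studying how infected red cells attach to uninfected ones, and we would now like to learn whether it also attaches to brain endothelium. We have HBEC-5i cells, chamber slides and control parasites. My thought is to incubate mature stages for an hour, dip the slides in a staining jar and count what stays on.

Your line forms rosettes, so add an overnight arm that begins at ring stage. The hour alone could give you a false negative. Rosetting IT/R29 hardly binds HBEC-5i in that assay, while the overnight protocol increases its binding approximately eightfold. Shielding by rosettes is the likely explanation, though longer quiet contact, gentler washing or the absence of human serum might also account for it.

1. Grow the monolayers past 70% confluence in eight-well slides, allowing wells for binding and nonbinding controls in each arm.
2. Bring unpurified rings to 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 containing 10% fetal bovine serum.
3. Pipette 500 µl into each well and incubate overnight, without rocking, at 37°C in 5% CO₂.
4. For the other arm, give mature trophozoites one hour at the same density in the same medium, also without rocking. Don't bother removing rosettes. The evidence is only anecdotal, but broken rosettes re-form and magnetically purified IT/R29 cells clump.
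5. Wash both arms by gravity. Put 10 ml of warm, bicarbonate-free RPMI at pH 7.2 in a 90-mm dish, lift off the chambers, and set the slide face down on tube lids in the dish for 30 minutes. Bench impressions suggest this keeps cells that a jar would knock off.
6. Confirm that the nonbinding control has cleared. Retaining a strong binder doesn't prove that your wash spares weaker ones.
7. Fix, stain and count ten fields per well. Expect modest numbers, concentrated on scattered endothelial cells.

Can you count on this working? You can't. Findings are mixed across laboratories, and the advantage doesn't extend to every rosetting line, which is why you need your own comparison.

If neither arm binds while the positive control does, look for losses in the wash before changing endothelium or line. If both bind about equally above background, use the hour under these conditions. If rings are clearly ahead, make overnight coculture your routine.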